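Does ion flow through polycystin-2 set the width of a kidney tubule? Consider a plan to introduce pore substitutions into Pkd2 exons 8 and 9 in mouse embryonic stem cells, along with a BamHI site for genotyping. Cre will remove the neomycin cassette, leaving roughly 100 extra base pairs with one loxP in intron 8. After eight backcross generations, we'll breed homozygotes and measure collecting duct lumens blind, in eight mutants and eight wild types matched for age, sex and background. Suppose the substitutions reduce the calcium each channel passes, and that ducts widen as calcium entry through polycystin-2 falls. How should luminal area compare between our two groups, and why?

We should find larger luminal areas in the mutants. Both alleles encode the altered pore, so calcium entry falls and, on our supposition, the ducts widen, with area rising as the square of diameter.

Might the targeting itself widen ducts by lowering Pkd2 expression? A retained neomycin cassette could, because it carries its own promoter and polyadenylation signal, but we have removed it. The small loxP remnant lies far from the Pkd2 promoter and, like the exon edits, would have to disrupt a splicing or regulatory element to matter, which is unlikely. With background, age and sex matched, we expect wider mutant ducts because each channel admits less calcium.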